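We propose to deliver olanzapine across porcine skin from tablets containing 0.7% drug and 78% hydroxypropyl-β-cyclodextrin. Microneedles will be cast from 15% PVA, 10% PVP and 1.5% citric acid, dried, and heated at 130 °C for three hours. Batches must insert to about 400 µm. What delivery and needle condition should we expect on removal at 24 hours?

Reviewers may ask whether polymer needles will pierce the skin's barrier, but your insertion requirement covers that. More interesting is the daylong contact with a concentrated helper ingredient, since weak interactions grow important in large excess. Acetate in vesicle-budding buffers, for example, possibly displaces cargo from the coat protein that collects it. Here the corresponding fear is that cyclodextrin weakens the gel and leaves fragments behind.

That requires a susceptible network. Carbonate-containing Gantrez/PEG is one, shedding tips under these tablets despite sound dry performance, though not under glucose. Your recipe, however, makes citric-acid-crosslinked PVA/PVP, which tolerates this reservoir in this skin for this period. Expect whole needles and delivery of roughly an eighth of the dose from a simple powder blend, or about half if drug and cyclodextrin are first spray-dried together, and proceed with the pairing as written.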